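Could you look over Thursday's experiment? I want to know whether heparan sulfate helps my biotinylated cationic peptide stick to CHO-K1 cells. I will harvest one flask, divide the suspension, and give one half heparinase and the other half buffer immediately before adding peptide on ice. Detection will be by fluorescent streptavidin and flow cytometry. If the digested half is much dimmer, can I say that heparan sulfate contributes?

Yes, you can. The occasion for doubting the makeup of a negative control is when it is a glycosaminoglycan-deficient mutant maintained as its own culture. Such a stock can include cells that make heparan sulfate, and these can dominate within weeks, narrowing the gap between mutant and parent. That is why mutant stocks need antibody staining at the passage being assayed.

Your two samples come out of one flask and become different only just before the peptide goes in. There is no separate stock to be overgrown, and so there is nothing to subclone or replace.

1. Keep both halves in the same buffer, at the same temperature and for the same time, so that the enzyme is the only difference.
2. Chill and wash them, then add equal amounts of peptide to equal numbers of cells.
3. Include a streptavidin-only tube for each half, and gate on live single cells.
4. Subtract each background and compare the signals.

Go ahead on Thursday, and read a clear, reproducible drop after digestion as evidence that heparan sulfate contributes to binding.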